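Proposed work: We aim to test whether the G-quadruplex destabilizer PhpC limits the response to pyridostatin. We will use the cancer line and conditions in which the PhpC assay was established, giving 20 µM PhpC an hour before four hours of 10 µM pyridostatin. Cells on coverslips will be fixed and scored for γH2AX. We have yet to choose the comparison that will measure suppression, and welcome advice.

Colleague's comments: The natural choice, stimulus with and without its antagonist, assumes that the antagonist leaves the background alone. If it raises the background, real suppression can disappear from view. That is a hazard when counting azMultiTASQ foci in pre-extracted cells, where PhpC itself can increase counts, for reasons still unclear, and the ligand's rise must be measured from PhpC alone.

Your readout is γH2AX, however, which PhpC alone leaves unchanged under these conditions. Both treatments start level.

Compare PhpC plus pyridostatin directly with pyridostatin, keeping vehicle to show that damage was induced. Hold thresholds fixed within each experiment, test across independent repeats, and read a lower signal in the combination as suppression.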